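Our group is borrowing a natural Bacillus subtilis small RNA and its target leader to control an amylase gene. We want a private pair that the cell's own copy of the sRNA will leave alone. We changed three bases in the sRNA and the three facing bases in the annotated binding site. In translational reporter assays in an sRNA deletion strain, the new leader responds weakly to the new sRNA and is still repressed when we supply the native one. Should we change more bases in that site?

Look at the rest of the mRNA before enlarging that mutation. A natural leader can hold two sites for one sRNA segment. An untouched second site would still recognize the native sRNA while mismatching yours, and further edits to the annotated site would never fix that.

Use roughly 10–15 native sRNA nucleotides centered on your changes to search the whole leader and the start of the coding sequence. Hide the annotated site from the software, accept wobble pairs and check for short matches by eye.

If you find another site, sketch its duplex and change the three bases opposite your substitutions, avoiding damage to translation signals or folding. Make this change both alone and alongside your existing one. Compare the native, two single-site and combined leaders with no sRNA, native sRNA and new sRNA. Express repression as each leader's empty-vector output divided by its output with sRNA, since basal expression may shift.

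Choose the leader that obeys the new sRNA and escapes the native one, and check its binding preference by gel shift. Evidence that joint changes are needed is thin, so let this panel decide. If no second site emerges or the combined leader fails, examine folding and the annotation itself.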